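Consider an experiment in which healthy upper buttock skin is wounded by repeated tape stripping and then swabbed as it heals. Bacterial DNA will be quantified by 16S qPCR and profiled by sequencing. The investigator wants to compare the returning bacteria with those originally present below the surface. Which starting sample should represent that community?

Let S(n) be the skin-derived bacterial DNA recovered after n strips, and B the background from swab, tape and reagents. The measured total is approximately T(n) = S(n) + B, so the share coming from skin is about 1 − B/T(n).

The outer layers supply most of S, and stripping removes them. As T approaches B, the skin's share approaches zero and the profile describes background. This can happen by about 15 strips, whether deeper bacteria are scarce or merely missed by swabs.

A wound requires enough strips to injure the barrier, while a baseline requires T reliably above B. Nothing guarantees that one count satisfies both, so the two must be chosen separately.

Laboratories differ on where the signal ends, and data are few. Measure T on separate patches at n = 0, 5, 10, 15 and 30 in three to five people, estimating B from blanks. If 10 passes and 15 fails, use 0, 5 and 10 for baselines and 15 for wounds, each on its own patch. Otherwise, first try the largest passing n as the deep baseline and adjust the wounds accordingly.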